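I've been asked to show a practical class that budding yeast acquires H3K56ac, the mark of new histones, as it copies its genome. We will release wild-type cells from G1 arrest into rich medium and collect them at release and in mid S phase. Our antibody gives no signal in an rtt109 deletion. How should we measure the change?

Antibody specificity is the usual worry, but the blank deletion strain takes care of that.

What gives me pause is using the amount of a reversible state as evidence of its formation. A state that is undone quickly hardly registers: the bacterial clamp ParB loads well onto DNA yet is rarely caught closed, probably because it reopens so fast. Likewise, at a repaired yeast break, sirtuins apparently remove H3K56ac so promptly that only inhibiting them reveals a passing rise.

That requires the erasers to be at work while the mark is arriving. Our cells will be in S phase, when Hst3 and Hst4 are scarce and H3K56ac is well known to accumulate. Most removal comes later in the cycle, after our last sample.

An ordinary immunoblot will therefore do. We'll make whole-cell extracts from both samples, with no inhibitor in the cultures, probe for H3K56ac and total H3, and compare the ratios. The S phase ratio should be clearly higher.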